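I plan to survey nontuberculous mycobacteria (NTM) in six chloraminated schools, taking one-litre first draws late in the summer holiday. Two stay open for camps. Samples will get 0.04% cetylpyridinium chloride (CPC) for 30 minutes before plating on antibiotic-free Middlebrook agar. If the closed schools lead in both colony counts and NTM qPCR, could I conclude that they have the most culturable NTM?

You would be assigning everything that survives a treatment to one group. Whenever other things survive too, they swell the figure, especially where the target is a minority. Enzymologists meet this when misfolded molecules probably come through purification and get counted as working enzyme.

Your extra contributors are ordinary bacteria multiplying in idle pipes, and they could put the wrong school first. CPC only thins them out. In high-background first draws, under 10% of isolates may be NTM, whereas cleaner taps can give 75% or more. Agreement with qPCR won't rescue the conclusion, since stagnation can raise NTM and competitors together.

Add flushed samples and heterotrophic plate counts, which are the better warning. Thousands of CFU/mL should worry you, though there is no validated cutoff. Identify at least 10% of colonies, picked randomly, by MALDI-TOF with a mycobacterial library. Then multiply each sample's count by its own NTM fraction, report both figures, and rank the schools again.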